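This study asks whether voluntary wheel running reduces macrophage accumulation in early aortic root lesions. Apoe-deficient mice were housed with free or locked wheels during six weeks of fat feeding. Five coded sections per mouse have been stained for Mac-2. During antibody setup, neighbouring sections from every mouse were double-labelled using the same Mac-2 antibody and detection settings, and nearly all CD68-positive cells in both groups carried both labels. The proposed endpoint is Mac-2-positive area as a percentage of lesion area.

The analysis will use the endpoint as proposed. Mac-2 becomes misleading when many macrophages lack galectin-3 and that share differs between the groups, as can happen with advanced plaques, statin treatment or cholesterol withdrawal. A broader marker is then needed for the total. In these mice, the setup staining already shows that Mac-2 captures almost the whole CD68-positive population under both housing conditions. The ratio of the two labelled fractions is close to one, so Mac-2 is an adequate proxy and no adjustment is required.

An observer unaware of housing will trace each lesion and measure positive area at a fixed threshold. The five sections will be averaged to give a single percentage for each mouse. Running and sedentary groups will be compared with Welch's t-test, and the mean difference will be reported with a 95% confidence interval.

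The result will be interpreted as a comparison of macrophage content at this site and stage. The methods section will cite the existing double labelling as the basis for that reading.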